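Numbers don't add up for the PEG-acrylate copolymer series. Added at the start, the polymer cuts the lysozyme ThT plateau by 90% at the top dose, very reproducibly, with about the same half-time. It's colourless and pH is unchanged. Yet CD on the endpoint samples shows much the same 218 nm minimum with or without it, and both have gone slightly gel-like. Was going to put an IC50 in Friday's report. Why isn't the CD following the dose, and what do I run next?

Most likely the polymer is suppressing the ThT signal while the lysozyme still aggregates. Unchanged half-time, β-sheet CD and gelling all point that way, so hold the IC50. ThT depends on dye access as well as fibril mass, so an error here would repeat in every replicate. The polymer could coat the fibrils and block binding or, if the acrylate is charged at your pH, sequester cationic ThT, neither of which needs colour. Less likely, it diverts protein into β-rich aggregates that bind ThT poorly.

I'd run these in order:

1. Add the polymer series to finished control fibrils, keeping final protein and ThT constant, and read within minutes. Include buffer-only additions and polymer-plus-dye blanks. An immediate drop matching your dose curve shows interference, but no change doesn't exclude coating during growth.
2. Repeat with more ThT, say 20, 50 and 100 µM, each against its own control. Recovery suggests competition, though no recovery doesn't exclude interference.
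3. Dilute the endpoints equally to break the gel, spin at about 100,000 g for 30 to 60 minutes, and measure soluble lysozyme by A280 with polymer blanks, or by SDS-PAGE. Without an ultracentrifuge, try an hour at top bench speed, though small fibrils may stay up.
4. Compare control and top-dose endpoints across several fields by TEM or AFM, with polymer alone for reference, especially if the spike does little. Abundant fibrils at the top dose would mean the dye is under-reporting.

For Friday, report a dose-dependent reduction in ThT fluorescence with no evidence yet of less aggregation. If the soluble fraction does rise with dose, use that to rank the series.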